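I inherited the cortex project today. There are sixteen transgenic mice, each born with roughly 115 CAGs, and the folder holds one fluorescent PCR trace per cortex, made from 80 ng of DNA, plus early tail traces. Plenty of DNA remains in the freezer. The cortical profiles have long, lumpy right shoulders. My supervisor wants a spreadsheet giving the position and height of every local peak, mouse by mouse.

I should run four independent PCRs on every cortex before filling in any rows. Although 80 ng is about 10,000 genomes, those lumps can shift and change height in the next reaction, perhaps because only a few long templates get copied early. Reinjecting the old products would only test the instrument.

Four is a starting guess, and the evidence behind this concern is limited, so I will first amplify three representative samples eight times each. Their standard deviation s and my target standard error d tell me whether to raise the count to (s/d)².

The tails give me inherited length and baseline width, so I won't mistake stutter teeth for populations. I will scale each cortical trace to unit area, add Gaussians until about 98% is explained, and match components within a tolerance well below their spacing. Each row gets means, standard deviations and a detection count. Anything intermittent, or missing from the averaged trace, gets flagged. I will also triple the DNA for a few samples, since real peaks should stay put.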